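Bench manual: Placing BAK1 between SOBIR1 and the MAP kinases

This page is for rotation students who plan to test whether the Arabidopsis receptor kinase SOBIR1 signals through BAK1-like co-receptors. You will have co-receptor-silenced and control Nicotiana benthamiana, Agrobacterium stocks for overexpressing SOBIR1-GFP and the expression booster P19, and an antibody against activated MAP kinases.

The customary approach equates weaker MAP kinase bands with impaired signalling. However, silenced N. benthamiana also accumulates less SOBIR1, which accounts for an undetermined part of the weakening.

1. Infiltrate SOBIR1-GFP and P19 at OD600 1 each. Add a differently sized, unrelated GFP-tagged membrane protein to reveal general expression problems.
2. Around 40 hours later, immunoprecipitate from equal total protein and blot, because crude extract can miss SOBIR1. Interpret normally if the receptor has not fallen.
3. Otherwise, use unsilenced plants. Co-express untagged Arabidopsis BAK1 D416N or C408Y, which interfere with the native co-receptors, using wild-type BAK1 and a neutral construct for comparison. Use OD600 0.5 per construct and 1 for P19.
4. Immunoprecipitate on day two. Divide SOBIR1's Pro-Q Diamond signal by its Sypro Ruby signal to obtain phosphorylation per unit of receptor. Set the neutral control to 100%.
5. Recheck abundance, since the variants aren't guaranteed to preserve it. If it differs, try changing the inoculum first.
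6. Score cell death on day three. Infer a signalling role when both variants lower death and phosphorylation relative to wild-type BAK1 at matched receptor levels.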